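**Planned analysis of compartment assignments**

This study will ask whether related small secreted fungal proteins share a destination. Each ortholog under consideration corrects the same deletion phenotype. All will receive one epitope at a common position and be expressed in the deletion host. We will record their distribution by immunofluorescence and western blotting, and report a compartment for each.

**Eligibility.** Rescue will determine which fusions enter the analysis. For each, about three independent lines will be scored alongside its untagged complement, the empty-vector mutant and the wild type. Signal peptide, regulatory sequences and host will be matched.

**Rationale.** One tag design can leave an ortholog active while disabling its counterpart. Because this is established for a single fungal pair, we will treat tolerance in our family as unknown and budget for complete failures. Abundance and location will not confer eligibility, since inactive fusions can arrive in the native compartment.

**Failed constructs.** We will compare supernatant levels with those of untagged protein. Low levels will prompt work on expression. With normal levels, we will first try a different tag or site, then repeat the rescue assay.

**Localization.** Eligible fusions will be imaged beside untagged controls and compared with native protein on fractionation blots carrying compartment markers. Agreement will not be taken to validate puncta.

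**Decision.** We will report a shared compartment for those orthologs whose fusions both rescue and fractionate with the native protein.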